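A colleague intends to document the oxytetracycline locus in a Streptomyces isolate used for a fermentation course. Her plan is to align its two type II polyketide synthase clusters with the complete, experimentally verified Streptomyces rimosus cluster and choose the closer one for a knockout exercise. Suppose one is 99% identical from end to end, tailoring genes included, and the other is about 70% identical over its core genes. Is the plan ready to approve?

The plan is sound. Choosing the top match becomes risky when all candidates resemble the reference only moderately. For griseusin in Streptomyces sp. CA-256286, where the reference is partial and putative, the actual producer comes second on each gene, and only the other candidate has a close structural relative's cluster among its best hits. In such a case, it is worth first trying the candidate that combines a minimal polyketide synthase with the product's distinctive decoration genes.

Her leading candidate, however, is almost identical to an entire proven pathway. The match already covers the tailoring enzymes as well as those that build the backbone, so it is strong evidence, and a separate hunt for decoration genes would add little.

Experience with sequence-based assignments varies from lab to lab, so have the class compare both ketosynthase transcripts in matched producing and nonproducing flasks. The knockout exercise, with complementation, will supply confirmation through loss and recovery of oxytetracycline.

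Approve the 99% match as her target.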